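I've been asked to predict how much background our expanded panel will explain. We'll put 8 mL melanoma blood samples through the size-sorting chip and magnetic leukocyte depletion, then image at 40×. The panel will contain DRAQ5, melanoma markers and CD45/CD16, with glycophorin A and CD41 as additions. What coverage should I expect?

Every stain I have for naming background targets a cell's outside, while the total is counted by what's inside. Wherever the two can come apart, some objects will be counted and never named.

Here those would be bare nuclei, big enough to be sorted and lacking the antigens needed for depletion. They can be the largest class, with erythroblasts far behind. So I should predict only about half explained, loosely, since the evidence is limited. We could waste months chasing rare lineages in the other half.

I'll add fluorescent concanavalin A to pick up the nuclear envelope, with its cutoff set on isolated nuclei versus whole cells. Events that are lectin-positive and negative for tumor and lineage markers go down as bare nuclei, subject to a brightfield check. Coverage could then exceed 90%. If it falls well short, I'll revisit staining and thresholds before buying another antibody.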